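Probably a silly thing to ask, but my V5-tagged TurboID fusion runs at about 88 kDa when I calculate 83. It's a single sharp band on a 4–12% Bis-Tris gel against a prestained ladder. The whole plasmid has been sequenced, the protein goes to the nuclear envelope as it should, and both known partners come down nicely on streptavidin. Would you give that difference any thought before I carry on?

No, I'd carry on. An apparent mass of 88 kDa against a calculated 83 is a difference of about 6%, which is well within what you can expect from SDS-PAGE.

A few ordinary things can account for it:

- Prestained ladders give only approximate sizes. The dye changes how the markers migrate, and their apparent masses differ between Tris-glycine and Bis-Tris gels, and even between MOPS and MES running buffers.
- Proteins don't all migrate exactly according to mass. Acidic, proline-rich or disordered stretches often slow them down, and tags and linkers can add more apparent mass than you would predict.
- On a 4–12% gradient, 5 kDa in that region is a very short distance, so a slight smile or reading between widely spaced markers can cover it.

Your other evidence tells you much more than the band position does. Whole-plasmid sequencing rules out an unexpected insertion or frame error, and the single sharp band argues against appreciable cleavage. Correct localisation and recovery of both known partners show that the fusion is in the right place and that the ligase works. I wouldn't spend time on phosphatase treatment, another gel system or recloning.

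Just record it as "predicted 83 kDa, apparent approximately 88 kDa", along with the ladder and running buffer. When you label the figure, use the manufacturer's marker values for that gel and buffer, since the chart on the wall is often the Tris-glycine one.

It's also worth keeping a few aliquots of this lysate as a reference for later lines or batches. You can then compare bands side by side, and a real change, such as a smaller V5 fragment appearing, will be easy to spot. On streptavidin blots, bear in mind that the endogenous biotinylated carboxylases at about 75 to 80 kDa run just below your fusion, so use the V5 signal to identify your band.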